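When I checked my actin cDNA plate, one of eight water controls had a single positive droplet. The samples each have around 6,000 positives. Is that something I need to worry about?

No, your results are fine. An isolated positive droplet in a water control is common in ddPCR, usually from a stray template molecule or an oddly fluorescent droplet. Against 6,000 positives it is under 0.02% of the signal, far below the roughly 1.3% counting error on each sample. Record it and carry on, without subtracting it, moving the threshold or repeating the plate.

Look again only if positives start appearing in most water wells, or you repeatedly see three or more in a well. In that case, use fresh water and assay aliquots and clean the bench and pipettes.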